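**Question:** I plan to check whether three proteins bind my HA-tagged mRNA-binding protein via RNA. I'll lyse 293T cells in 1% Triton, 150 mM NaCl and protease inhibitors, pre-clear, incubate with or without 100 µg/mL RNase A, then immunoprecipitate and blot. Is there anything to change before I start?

**Best answer:** You're trusting one condition to get a reagent inside a structure. If entry fails, a target that's present looks absent. Worm researchers see this when an underdigested cuticle keeps antibodies out of larvae. Your barrier would be protein packed around the RNA, making bridged partners look RNA-independent.

Some mRNA-protein particles resist even your dose at 150 mM NaCl, probably for that reason, and higher salt can make them susceptible. Use six tubes, with pairs at 150, 450 and 600 mM during the digestion itself, and RNase in just one of each pair. Compare partner per bait within pairs, since salt alone can break interactions. For each partner, give most weight to the saltiest pair whose undigested tube still retains it.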